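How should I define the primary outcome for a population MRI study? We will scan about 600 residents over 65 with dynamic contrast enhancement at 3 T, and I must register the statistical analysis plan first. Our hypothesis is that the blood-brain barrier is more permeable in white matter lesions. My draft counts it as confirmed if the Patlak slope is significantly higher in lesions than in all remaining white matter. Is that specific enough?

That rule could be met without any difference in permeability. In slow leakage, the slope (PS) is roughly the product of permeability and vessel surface per tissue volume. In populations like yours, regions with steeper slopes often contain more plasma too. I would register the following.

1. Define the outcome as leakage per tissue volume.
2. Draw the reference from normal-appearing white matter lying at a similar cortex-to-ventricle depth to the lesions.
3. Tabulate PS and the Patlak intercept, fractional plasma volume (vp), by region. Make checking their directions an explicit step, because findings vary between labs. Lesion vp can be reduced in small vessel disease patients, for instance.
4. Estimate the lesion contrast in a mixed model with region as a fixed effect and a random intercept for participant.
5. Repeat it with regional vp added and nothing else altered. Switching to an unpaired regression can cost you significance for reasons unrelated to vp.
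6. Commit to publishing both contrasts with intervals, and to describing the conclusion as dependent on adjustment if their sizes differ materially.

Do not promote the adjusted contrast to a permeability test. Volume and surface are different things: a lesion with fewer, wider vessels can hold plenty of plasma behind relatively little wall. The model could then attribute truly increased permeability to vp. A vanished effect would not refute your hypothesis, and a surviving one would not confirm it.

*Follow-up: Will this plan guarantee the right answer about the barrier?*

No. You can rely on the raw slope for how much agent leaks per volume of tissue, and on the two models to show whether your result is sensitive to adjustment. Depth matching and the covariate are sensible controls, but they do not separate permeability from surface. That takes an independent surface estimate, for example from vessel architecture imaging. Unless you can add one, register the hypothesis as greater leakage in lesions.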